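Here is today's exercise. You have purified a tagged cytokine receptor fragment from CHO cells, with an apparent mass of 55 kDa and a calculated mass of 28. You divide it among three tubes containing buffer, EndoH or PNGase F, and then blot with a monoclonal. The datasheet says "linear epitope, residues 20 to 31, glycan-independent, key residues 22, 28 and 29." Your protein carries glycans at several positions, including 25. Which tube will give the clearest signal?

Most people pick PNGase F, reasoning that a bare protein makes a tight, accessible band. Yet that is the lane most at risk of showing nothing. Look at where 25 sits. In removing its glycan, the enzyme leaves aspartate where asparagine used to be, so a negative charge appears among the key residues. "Glycan-independent" makes no promise about that, and position 25 needn't be a key residue to disturb its neighbors.

Whenever you find such an overlap, pencil in a dashed band at backbone mass, here 28 kDa, meaning present but perhaps invisible. Your safest signal is the untreated one. EndoH keeps the asparagine, so that sample may remain detectable, shifted according to how many glycans are sensitive.

This warning rests on little evidence, and the mechanism is unproven, so check it at the bench. Stain the digests, include a lane of enzyme alone, and blot again for the tag. If stain and tag reveal a band that your monoclonal misses, the protein survived and the antibody stopped recognizing it.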